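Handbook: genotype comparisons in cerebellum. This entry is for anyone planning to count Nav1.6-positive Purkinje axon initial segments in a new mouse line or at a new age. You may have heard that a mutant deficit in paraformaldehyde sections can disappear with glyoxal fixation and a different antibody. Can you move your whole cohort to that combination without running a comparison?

No, although it is the first one to try. Deficits can indeed disappear, and around postnatal day 17, glyoxal with a suitable antibody labels nearly all Purkinje segments in wild-type and Scn1b null mice. Your tissue might stain less well.

1. Prepare at least three mice per genotype per fixative, because animals are your replicates. For glyoxal, perfuse and postfix overnight in 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0.
2. Run both antibodies with both fixatives to separate their effects.
3. Keep one landmark so that counts are comparable. Ankyrin-G can crowd the granule layer, and the Kv1.2-positive pinceau around each segment is an option once both genotypes have formed it.
4. Score fraction and unsaturated intensity blind, per mouse, since positive segments can hold unequal amounts. Call matching fractions with dimmer mutants reduced signal.
5. Record sodium currents before discussing function, because Scn1b nulls have smaller currents despite normal counts.

Keep paraformaldehyde if it labels nearly all control segments and agrees with glyoxal. Switch if only glyoxal reaches that coverage.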